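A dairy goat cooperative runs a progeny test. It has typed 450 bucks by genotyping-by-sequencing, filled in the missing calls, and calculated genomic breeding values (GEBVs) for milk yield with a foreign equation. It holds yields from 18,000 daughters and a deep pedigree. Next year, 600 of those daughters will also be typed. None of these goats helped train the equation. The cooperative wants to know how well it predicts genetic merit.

GEBVs from imputed genotypes often fail to follow a recorded pedigree exactly, because both sources contain errors. Their estimated heritability can fall below one half.

**1. How should the cooperative estimate accuracy?**

It should first fit GEBV = mean + animal + residual, checking parentage, sample identity and imputation if heritability is low. It should then fit GEBV and yield together by pedigree REML, with fixed effects for yield, an unstructured genetic matrix and both residual variances free. Accuracy is the genetic covariance divided by the square root of the product of the genetic variances. GEBV heritability and standard errors belong beside it.

**2. Why allow a residual for a number calculated entirely from DNA?**

Without one, genotype noise swells the genetic variance in the denominator. At a GEBV heritability of 0.6, expect accuracy to come out roughly a fifth too low. That figure rests on theory, so compare free and constrained fits.

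**3. What changes next year?**

Currently no goat has both observations, so the residual covariance is omitted. Once recorded daughters are typed, it must be estimated. Pedigree errors can make it positive, and ignoring it should then overstate accuracy.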